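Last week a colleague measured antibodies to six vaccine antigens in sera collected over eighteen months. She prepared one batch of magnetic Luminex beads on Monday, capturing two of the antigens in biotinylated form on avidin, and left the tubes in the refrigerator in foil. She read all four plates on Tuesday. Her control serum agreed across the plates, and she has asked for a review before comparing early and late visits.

Her handling is sound, and she can compare the visits as planned. Bead storage becomes a concern when a coupled batch spends weeks at 4°C, where less stable antigens, especially biotinylated ones, can give rising or falling signals. That schedule calls for freezing single-use aliquots at −80°C straight after coupling. Here the eighteen months describe only serum collection. Every well received beads that were one day old, so bead age cannot explain a difference between visits. Overnight refrigeration was appropriate, and nothing needs repeating.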